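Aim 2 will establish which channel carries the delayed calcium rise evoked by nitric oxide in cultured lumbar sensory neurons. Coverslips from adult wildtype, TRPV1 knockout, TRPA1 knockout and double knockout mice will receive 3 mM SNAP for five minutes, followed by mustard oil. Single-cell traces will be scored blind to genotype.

Knockout losses alone will not determine assignment, because TRPV1 deletion can nearly silence TRPA1 responses to SNAP while mustard oil remains effective. Evidence is limited, laboratories disagree, and lidocaine and hemin responses often persist, so we will first pilot SNAP, scoring amplitude and frequency.

The primary contrast will be deletion versus acute blockade (1 µM BCTC, three minutes ahead). Responses lost only with deletion will suggest impaired TRPA1. We will then attempt rescue (100 µM forskolin plus 50 µM m-3M3FBS, ten minutes), requiring sensitized double knockouts to remain at background.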